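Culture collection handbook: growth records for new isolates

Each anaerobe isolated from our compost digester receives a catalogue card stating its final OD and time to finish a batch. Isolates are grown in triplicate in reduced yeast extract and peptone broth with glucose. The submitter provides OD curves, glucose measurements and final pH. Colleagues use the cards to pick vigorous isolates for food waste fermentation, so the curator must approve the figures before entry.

1. Plot glucose consumed per hour. A prolonged plateau with glucose remaining suggests a limitation, even when triplicates agree and eventually finish the sugar.
2. If there is a plateau, split one preculture between plain broth and individual supplements, starting with 20 µM iron(II). Rich broths can lack metals, leaving cells fermenting but barely growing.
3. Test acidity and product inhibition if no nutrient helps, since low pH alone proves little.
4. Enter figures once the rate rises until glucose runs out. Otherwise, the card may describe the broth's limits and undersell the isolate.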